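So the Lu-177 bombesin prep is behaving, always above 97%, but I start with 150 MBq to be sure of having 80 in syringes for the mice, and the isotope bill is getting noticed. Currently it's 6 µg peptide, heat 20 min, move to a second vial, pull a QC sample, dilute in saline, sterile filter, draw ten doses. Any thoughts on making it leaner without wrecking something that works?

I'd leave the labeling chemistry alone and go after the handling, starting with the filter and the two vials. Decay is under 0.5% an hour, so your spare 70 MBq is on surfaces or in leftover solution.

On the next normal run, assay both emptied vials, the filter, the QC sample, the leftover stock and the used syringes. That takes ten minutes and shows which of these changes are worth making.

1. Shrink the filter. A 25 mm unit can retain a substantial share of a small batch. Use a 4 or 13 mm low-binding 0.22 µm PVDF filter, prewet it with diluent, and chase the product with another 200 to 300 µL.
2. Drop the second vial. Dilute in the reaction vial and filter straight into the sterile dosing vial. If you need the transfer, use your diluent as two rinses of the first vial.
3. Protect the peptide from surfaces. A few micrograms adsorb readily without affecting the purity result, so untreated glass could be your biggest loss. If an emptied glass vial is hot, try a silanized one and measure again. You can also add 0.05% polysorbate 80 or 0.1% albumin after cooling, if your animal protocol allows. Take the HPLC sample before adding albumin.
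4. Use insulin syringes with fixed needles. A detachable needle and hub can retain 50 to 100 µL, which is nearly a mouse dose each time.
5. Trim the leftovers. A microliter or two is usually enough for QC, and a conical vial lets you reach the last dose.

Make the one or two changes your measurements point to while still starting at 150 MBq, and check purity at the time you would inject the last mouse. Keep any ascorbate or gentisic acid, since bombesins can be sensitive to radiolysis.

Once two runs recover at least 80%, drop to 110 MBq, which should give you 88 and saves about a quarter of the isotope. Scale the peptide to 4.4 µg and the reaction volume to match, because keeping 6 µg would give each mouse 36% more peptide and could change receptor uptake in either direction. Recheck recovery, since surfaces can take a larger share as the peptide mass falls. If recovery or purity slips, step back to 125 MBq and 5 µg, or keep 6 µg and confirm that uptake holds.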